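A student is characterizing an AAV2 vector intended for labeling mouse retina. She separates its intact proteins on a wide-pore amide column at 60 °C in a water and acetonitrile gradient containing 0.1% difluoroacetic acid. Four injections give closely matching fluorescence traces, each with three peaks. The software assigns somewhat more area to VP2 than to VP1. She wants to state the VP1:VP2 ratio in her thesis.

**1. What would she get wrong by simply dividing the areas?**

She could report about half the ratio that a cool run would give, and name the wrong protein as more abundant. Heat weakens retention in amide-HILIC, so VP1 runs into VP2 and loses area to it during integration. Overlapping peaks can keep separate tops, and matching injections merely repeat the same error.

**2. Which experiment should she do next?**

She should rerun at 25 °C with a shallow gradient, allowing for later elution. Adding a 45 °C run lets her compare VP1/VP2 resolution at three temperatures while checking recovery and carryover. If cooling raises VP1 and lowers VP2 while their sum holds steady, overlap is indicated.

**3. What belongs in the thesis?**

From resolved peaks, she should report (A₁/W₁)/(A₂/W₂), where A is area and W is tryptophan count for VP1 and VP2. Intact mass spectrometry provides a cross-check, although neither detector establishes absolute composition. If the pair stays overlapped and she has no independent check, she should give only their combined amount.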